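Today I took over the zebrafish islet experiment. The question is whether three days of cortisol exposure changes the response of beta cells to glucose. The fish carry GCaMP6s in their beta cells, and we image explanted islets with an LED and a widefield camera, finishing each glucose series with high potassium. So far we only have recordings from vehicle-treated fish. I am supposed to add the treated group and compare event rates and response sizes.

My first temptation is to reuse the vehicle settings. However, GCaMP brightness depends on calcium between events, and a hormone could change that even in cells that look quiet. In mouse arcuate kisspeptin neurons, removing the gonads can raise resting fluorescence severalfold with no evident increase in indicator protein. That evidence is limited and does not tell me what cortisol does to fish islets. I need to test for a difference in either direction.

The essential job is a pilot with islets from both treatments, taken through top glucose and high potassium. I will check that the brightest raw peaks stay below saturation and that the dimmest events stand clear of noise. If both hold, one setting will do.

I also want resting brightness as an outcome, so every islet will first be imaged under identical, nonsaturating conditions. I will subtract background, use stretches without events, and account for cells belonging to islets and islets belonging to fish.

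Should the groups need different recording conditions, only LED power will change, with exposure and gain fixed. I will match their resting histograms, initially keeping the 90th percentile under roughly 30% of the camera's range. I will write down every setting and measure the light delivered, which lets me approximate the original brightness as (fluorescence − camera offset)/(power × exposure).

For events, I will calculate (F − F0)/F0 from each cell's resting fluorescence, F0, and set detection relative to that cell's noise. If one group starts brighter, its smaller normalized responses could simply reflect the denominator.

Finally, I will recheck peak saturation and compare adjusted baselines and bleaching between treatments. Any brightness difference will stay unexplained until I have measured indicator protein to assess expression, or made a calibrated ratiometric or lifetime measurement to assess resting calcium.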